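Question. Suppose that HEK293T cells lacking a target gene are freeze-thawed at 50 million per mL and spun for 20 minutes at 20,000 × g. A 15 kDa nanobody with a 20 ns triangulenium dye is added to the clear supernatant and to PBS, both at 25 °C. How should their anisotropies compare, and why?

Model answer. Leftover target is no concern, because the gene is absent. However, the samples differ in their surroundings, and a measurement that responds to surroundings will misreport that difference as the quantity of interest. Similarly, a microscope that senses height with a hovering pipette reads strongly charged surfaces as too low, because charge alters the hovering gap.

Here the lysate can slow the unbound probe. Expect it to read higher than PBS, falsely suggesting binding and leaving less range for real target.

The first suspects are soluble DNA and RNA, which survive the spin. They probably act through viscosity, though they may also bind the dye. Before blaming scatter or setting a detection limit, add a Benzonase-type nuclease with 5 mM MgCl2, incubate for 90 minutes at 37 °C, and spin. Compare this with lysate incubated without enzyme, and report the drop as nuclease-sensitive background.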